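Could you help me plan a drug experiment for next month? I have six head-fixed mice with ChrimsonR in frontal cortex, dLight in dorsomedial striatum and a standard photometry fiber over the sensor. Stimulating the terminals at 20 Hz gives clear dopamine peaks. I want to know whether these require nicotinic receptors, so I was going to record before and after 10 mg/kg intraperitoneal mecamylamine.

Your peaks arise when cortical terminals fire together and recruit cholinergic interneurons, whose acetylcholine can trigger dopamine release. Injected mecamylamine can leave this response intact, even at your dose, which strongly suppresses visual responses.

Infuse at the recording site through an optofluid cannula, a combined fiber and drug channel. You will need added infusion access or new mice. Record a baseline, deliver 2 µg/µL at 0.06 µL/min for about 10 minutes, and record again. Compare 100 × post-infusion peak / baseline peak against saline in the same animals. Expect to lose somewhat over half.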